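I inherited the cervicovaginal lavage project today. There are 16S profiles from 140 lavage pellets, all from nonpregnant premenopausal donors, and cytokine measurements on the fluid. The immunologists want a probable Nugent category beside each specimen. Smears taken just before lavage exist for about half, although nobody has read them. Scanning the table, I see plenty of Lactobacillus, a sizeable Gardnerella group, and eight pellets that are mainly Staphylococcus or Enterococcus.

Those eight need the most thought. I could give them four points for missing lactobacilli and call them intermediate, but vaginal communities like these usually land at 0–3. That will be my provisional entry.

Why might that happen? Reads are proportions, while the microscopist counts cells. Just one to four Lactobacillus-like rods per field give a score of 2 when other scored forms are absent. That explanation is plausible but untested.

I need stable groups to connect profiles with smears. After reconciling taxon names, I'll assign each pellet to the VALENCIA centroid that maximizes Σpq / (Σp² + Σq² − Σpq), with p for pellet proportions and q for centroid proportions. I'll examine ambiguous matches and preserve every IV-C subtype.

The evidence for these rare groups is slim, and lavage may differ from swabs. I'll therefore get our smears scored blind, tally categories and donors per subtype, and use that table to guide the remaining entries. Surprising slides get separate rod and coccus counts. I must also tell the immunologists that low-scoring specimens aren't necessarily Lactobacillus-dominated.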